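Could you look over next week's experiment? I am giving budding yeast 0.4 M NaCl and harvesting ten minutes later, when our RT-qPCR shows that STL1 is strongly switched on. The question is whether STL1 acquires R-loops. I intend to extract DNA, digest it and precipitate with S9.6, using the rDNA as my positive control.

Use crosslinked RNase H1 immunoprecipitation (R-ChIP) for this. S9.6 could detect rDNA yet miss STL1, probably because newly induced hybrids fall apart during unfixed extraction.

Express FLAG-tagged RNase H1, add the salt, and fix with 1% formaldehyde for ten minutes before pelleting. Then shear the chromatin, precipitate with anti-FLAG and run qPCR. Look for a salt-dependent rise above both intergenic DNA and salt-treated empty-vector cells.

The readout is indirect and evidence across genes is thin, so run your original assay alongside to see whether they disagree.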